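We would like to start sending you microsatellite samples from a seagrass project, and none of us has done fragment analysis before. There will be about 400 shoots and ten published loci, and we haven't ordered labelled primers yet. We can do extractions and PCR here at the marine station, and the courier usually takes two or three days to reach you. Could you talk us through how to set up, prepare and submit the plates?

Start with a small pilot, and hold off on labelled primers until you've tested unlabelled pairs on about eight shoots from different sites. Published loci don't always work in new populations.

Use young basal leaf tissue, scraped free of epiphytes and dried in silica gel. Extract 10 to 20 mg with a plant kit or CTAB with PVP, and dilute to 5 to 10 ng/µL. If PCR fails, try a tenfold dilution first, since seagrass extracts often contain inhibitors.

Send us the expected allele sizes before ordering, so we can confirm compatible dyes and the size standard. Ten loci usually fit into two multiplexes, with overlapping loci in different colours. Label each forward primer and add a PIG-tail to each reverse to reduce split peaks. Universal M13 labelling is cheaper for small projects, but direct labels are easier to multiplex for 400 shoots.

Use 10 µL reactions with a multiplex mix, 1 µL of DNA and 0.2 µM of each primer. After enzyme activation, try 30 cycles of 94 °C for 30 seconds, 57 °C for 90 seconds and 72 °C for 60 seconds, then 30 minutes at 60 °C. Send products from 16 to 24 shoots first, so we can settle dilution and primer balance.

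The full project will take about ten 96-well plates. Give each a negative control and the same two reference samples, and repeat 5 to 10% of shoots from extraction. That error estimate matters in seagrass, because miscalls make one clone look like several.

Straight after cycling, add EDTA to about 3 mM to stop the Taq, and keep plates at −20 °C until shipping. Taq normally adds one extra A, but can add a second base in the fridge or in transit, making alleles look one base too long. Only some primers and mixes do this, so include a few duplicates without EDTA in the pilot to see whether yours do.

Check a few wells on a gel, then send the products unpurified, tightly capped, wrapped in foil and padded. With EDTA, they should be fine for three days with a cold pack. Ship on Monday or Tuesday, and keep half frozen as a backup. Label each plate on its skirt and email a matching map with sample names, loci, dyes and size ranges. Leave out formamide and size standard, which we'll add just before the run.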